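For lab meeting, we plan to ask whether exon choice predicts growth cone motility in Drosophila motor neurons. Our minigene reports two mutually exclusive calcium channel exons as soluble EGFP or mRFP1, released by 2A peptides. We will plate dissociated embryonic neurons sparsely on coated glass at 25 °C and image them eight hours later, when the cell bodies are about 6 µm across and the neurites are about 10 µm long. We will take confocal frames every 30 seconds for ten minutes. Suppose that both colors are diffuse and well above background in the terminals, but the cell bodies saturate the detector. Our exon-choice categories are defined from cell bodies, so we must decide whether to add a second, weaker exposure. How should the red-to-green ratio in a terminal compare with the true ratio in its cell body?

My first thought is that the ratios should match, since both colors are soluble proteins sharing one small cytoplasm. For them to differ, something would have to add, remove or trap one color locally faster than diffusion evens it out.

How fast is that mixing? Taking a conservative diffusion coefficient of 10 µm² per second, I get a characteristic time of distance squared over twice the coefficient, or 10² / (2 × 10) = 5 seconds. A narrow neurite feeding a broad growth cone could stretch that to a minute or so, but it remains short compared with eight hours in culture.

Could the terminal lag behind a change in splicing, or contain older protein? Maturation and turnover take tens of minutes to many hours, so differences between EGFP and mRFP1 should affect both compartments alike. Local translation would be smoothed out for the same reason.

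I would worry about selective targeting if the colors remained attached to channel segments, but the 2A peptides release them, and the diffuse signal argues against much trapping. Both are similarly sized and essentially monomeric, so I don't expect the nucleus to favor either. The terminal's thinness dims both colors together and cancels in the ratio, while signals well above background make autofluorescence a minor concern.

That leaves unequal bleaching during the movie. Rapid exchange should largely share that loss across the cell, and the opening frame precedes most of it anyway. Saturation spoils the measurement in the cell body without altering the proteins in the terminal.

I therefore expect the terminal's red-to-green ratio to equal the true cell body ratio within measurement error, and I am quite confident of that. I would skip the second exposure and assign categories from the background-subtracted terminal ratio in the first frame.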